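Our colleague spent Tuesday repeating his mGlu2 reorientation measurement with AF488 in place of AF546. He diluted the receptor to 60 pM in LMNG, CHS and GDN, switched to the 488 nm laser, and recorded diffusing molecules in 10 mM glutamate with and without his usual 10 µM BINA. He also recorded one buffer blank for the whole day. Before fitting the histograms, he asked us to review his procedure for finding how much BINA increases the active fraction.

The BINA sample should be recorded again at 1 µM. His usual dose suits green excitation, but at 488 nm BINA adds fluorescence that can swamp single receptors. His buffer blank misses this contribution. Any excess left in the donor channel will pull apparent FRET down and push stoichiometry up, and the FRET shift could be mistaken for a conformational effect. Reanalysis cannot retrieve obscured bursts.

He should keep glutamate at 10 mM and pipette the same volume of a tenfold diluted BINA stock. Under those conditions, bursts should remain recognizable and reorientation should still be complete.

Each condition then needs its own protein-free blank at the measurement power, with a rate comfortably under the burst-search threshold. In every channel, he should multiply that channel's blank rate by the burst duration and subtract the product from the counts.

This advice rests on a qualitative observation from a single setup, so those blanks matter. His AF546 reorientation sample can confirm saturation if it gives the same active fraction at 1 and 10 µM.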